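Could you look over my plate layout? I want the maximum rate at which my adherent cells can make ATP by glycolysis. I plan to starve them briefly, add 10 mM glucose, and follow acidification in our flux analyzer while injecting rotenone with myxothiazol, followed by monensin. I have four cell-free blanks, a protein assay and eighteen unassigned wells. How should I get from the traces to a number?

Most people would subtract the blanks and call all the remaining acid glycolytic, since blocked mitochondria have stopped making CO₂. Yet under these drugs, cells without sugar can appear to have nearly a fifth of the capacity seen with glucose. Blanks miss this signal because it requires cells, and the respiratory correction is already zero.

Give half your spare wells glutamine alone and half pyruvate alone, keeping starvation, injections and timing identical. Read them after monensin, because an earlier zero guarantees nothing.

For every well, divide blank-corrected acidification by that medium's buffering power, count one ATP per proton, and normalize to protein. Report the glucose value G, each sugar-free apparent capacity B, and B/G. Your own ratio is the one to use, since evidence for the typical size is narrow and the acid's source is unknown.

Finally, calculate G − B within each independent experiment to show how far your maximum might be overstated. Present it beside G as a sensitivity estimate, because the background may differ when glucose is present.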